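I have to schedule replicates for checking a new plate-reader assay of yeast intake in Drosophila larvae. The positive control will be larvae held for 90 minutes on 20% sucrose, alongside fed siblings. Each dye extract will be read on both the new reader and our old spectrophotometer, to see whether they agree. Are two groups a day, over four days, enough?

This pretreatment alters two things at once, which matters whenever a behavior is assigned to just one. Besides lacking protein, these larvae are probably dehydrated. They drink more, and their fast crawling subsides after 15 minutes on water alone. If I were explaining their movement, yeast intake wouldn't settle it and I'd have to schedule rescue groups.

However, both instruments will read the very same extract. Thirsty or not, a larva has swallowed a certain amount of dye, and its motives can't make the readers disagree. I only need low and high intakes, which this treatment supplies.

I'll book the four days with two groups each and compare the paired readings.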